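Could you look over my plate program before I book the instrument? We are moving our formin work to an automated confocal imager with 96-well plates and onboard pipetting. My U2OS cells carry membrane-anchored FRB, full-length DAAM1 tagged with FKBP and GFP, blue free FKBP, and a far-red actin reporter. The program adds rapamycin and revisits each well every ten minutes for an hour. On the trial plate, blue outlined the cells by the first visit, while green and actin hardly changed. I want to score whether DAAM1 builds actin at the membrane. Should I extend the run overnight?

An overnight run may improve recruitment, but that much time in rapamycin is toxic. Your blue signal shows that the drug and anchor work. DAAM1 is probably held on actin, so these wells cannot yet tell you about its activity. Have the instrument release it, capture it, and then let actin regrow.

1. Run only a few wells at a time, so that each is imaged at least once a minute. Ten-minute visits can miss the events you need.
2. Load a reservoir with warm medium containing 1 µM rapamycin and no latrunculin, and acquire baseline images.
3. Dispense rapamycin to 1 µM together with latrunculin A to 500 nM. This is the essential change, because depolymerizing actin frees DAAM1 to diffuse to FRB.
4. Image for about 15–20 minutes. Trigger washing when micron-sized actin nodes have appeared and green has reached the membrane. The nodes may last only about five minutes, so supervise the first wells yourself.
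5. Wash three times from the reservoir within about three minutes, leaving the last fill in place.
6. Resume imaging before treating any other wells. Regrowth starts within two to three minutes, and you should follow it for tens of minutes.
7. Give control wells the same pulse and washes, omitting rapamycin throughout.

Set the software to divide mean intensity in the outer 1 µm of each cell by mean cytoplasmic intensity, for both DAAM1 and actin. Export the separate means too, since central loss alone inflates the ratio. Expect controls to rebuild an internal network from asters, while successful recruitment favors edge actin at the center's expense.

These settings rest on limited experience with one overexpressed formin, so tune them in spare wells. Your score will describe recovery from depolymerization, and attributing polymerization to DAAM1 itself needs further tests, such as an assembly-defective mutant.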